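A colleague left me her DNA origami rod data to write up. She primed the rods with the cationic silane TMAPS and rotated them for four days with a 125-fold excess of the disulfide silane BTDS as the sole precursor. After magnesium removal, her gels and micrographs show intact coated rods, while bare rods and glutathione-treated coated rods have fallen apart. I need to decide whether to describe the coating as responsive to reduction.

Could anything uncleavable be holding this shell together? That worry arises when tetraethyl orthosilicate shares the reaction, since even a minor amount can apparently outrun BTDS and form a permanent network. Her only precursor was BTDS, so there was no such competition. The straightforward reading stands, and I will write that the coating protects the rods and glutathione removes that protection. Results with these coatings vary between labs, so I will advise readers to compare reduced and unreduced portions of their own batches after magnesium removal.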